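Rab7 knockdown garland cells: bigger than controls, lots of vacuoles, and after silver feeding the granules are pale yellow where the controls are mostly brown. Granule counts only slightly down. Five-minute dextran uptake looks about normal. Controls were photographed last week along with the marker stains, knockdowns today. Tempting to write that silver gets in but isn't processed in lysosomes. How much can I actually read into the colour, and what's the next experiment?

Very little yet, because the controls may simply have had more UV. Silver granules in fixed garland cells can be pale yellow until seconds of DAPI excitation turn them permanently brown, which could have happened while you photographed the markers. Lamp voltage, white balance and time in storage could also differ between sessions. Even a real colour difference reflects silver amount, particle size, packing and chemical form, so it cannot establish a lysosomal defect.

First, do two quick checks. Compare the blank backgrounds from both days, since a mismatch points to the imaging settings. Then photograph a fresh knockdown cluster in brightfield, give it about 10 seconds of mercury lamp light through the DAPI cube, and photograph it again. If it turns brown, light could explain the difference. Recount too, since yellow granules are easily missed. Rephotographing the old controls won't settle this, because the darkening persists.

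Next, feed, dissect and fix both genotypes together, protected from light. Image about ten larvae each, coded and interleaved, with locked settings. Find cells in brightfield and record markers first with equal exposures, as UV can bleach them. Then give every cluster the same timed UV exposure before its brightfield pictures. Lamps differ, so use the time at which a spare control stops darkening. Include identically exposed larvae without silver, measure optical density per granule and integrated per cell, and treat the larva as the replicate. Density may not be proportional to silver content.

If the knockdowns are still paler after equal UV, I would separate these possibilities:

- Delivery to lysosomes may be impaired, as expected for Rab7. Run a five-minute dextran pulse with 30 and 60 minute chases, and check whether dextran and silver reach Lamp1 or cathepsin L compartments. Add LysoTracker on separate live preps, since Lamp1 also labels late endosomes.
- The same silver may be spread through larger compartments. That predicts paler granules but a similar integrated signal per cell.
- Less silver may be accumulating. Five-minute dextran uptake doesn't measure silver uptake over a long feed, so check food intake with dyed food and, if possible, measure cellular silver by an elemental method.

Confirm with a second RNAi line or a rescue. For now, you can write that knockdown cells are enlarged and vacuolated, retain roughly normal short-term dextran uptake, and still form granules after silver feeding.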